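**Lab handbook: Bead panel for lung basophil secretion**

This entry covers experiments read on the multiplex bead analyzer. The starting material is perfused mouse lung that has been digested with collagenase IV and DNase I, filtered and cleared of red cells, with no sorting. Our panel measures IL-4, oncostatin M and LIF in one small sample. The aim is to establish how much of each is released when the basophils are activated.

1. **Seed one million cells per well in 200 µL of DMEM with serum.** Even naive lung responds without enrichment, IL-3 or IgE loading.
2. **Activate with MAR-1 (anti-FcεRIα) at 1 µg/mL.** This is the critical choice, because it induces all three analytes. The same concentration of Ba13 (anti-CD200R3) is likely to induce none, despite basophil Cd200r3 expression. Changing the detector cannot repair a failed stimulation.
3. **Include unstimulated and isotype wells for every group.** Basal secretion can differ between groups.
4. **Take supernatants at 3 hours.** One sample must serve the whole panel. At 24 hours, IL-4 and oncostatin M remain elevated, but LIF does not, and background is higher.
5. **Read IL-4 first.** A rise over isotype demonstrates activation. If only MAR-1 produces one, question the other stimulus before the beads.
6. **Compare both antibodies on your first plate.** The evidence is limited, and laboratories do not all agree.
7. **Deplete or purify basophils before naming them as the source.** MAR-1 also binds some Fcγ receptors, and neutrophils may contribute oncostatin M.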